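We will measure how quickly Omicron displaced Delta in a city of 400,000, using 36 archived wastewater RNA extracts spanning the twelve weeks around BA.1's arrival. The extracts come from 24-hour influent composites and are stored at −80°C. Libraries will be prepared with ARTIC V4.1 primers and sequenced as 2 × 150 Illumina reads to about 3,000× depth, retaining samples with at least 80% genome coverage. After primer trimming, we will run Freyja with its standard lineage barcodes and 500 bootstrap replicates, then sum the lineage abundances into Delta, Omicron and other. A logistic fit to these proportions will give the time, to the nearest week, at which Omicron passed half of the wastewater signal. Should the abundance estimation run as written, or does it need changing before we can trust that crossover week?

Freyja sees the frequency of each mutation among the amplified reads, so I'd first ask whether those frequencies could shift without the lineage mixture shifting. Primer mismatches could hide Omicron and make the crossover look late. But V4.1 includes primers added to recover the amplicons that BA.1 disrupted, and the fit draws on dozens of distinguishing sites across the genome. Even assuming a consistent twofold bias, with a typical Omicron advantage of 0.25 per day in log odds, the midpoint would move by 0.69 divided by 0.25, or under three days. That could tip a date near a week boundary, but a genome-wide bias that large seems unlikely.

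Could something else produce the same frequencies? The standard barcodes include Delta and Omicron recombinants, and Freyja doesn't use linkage between sites, so some of a true mixture could be assigned to them and land in "other". However, a recombinant predicts Delta alleles in one stretch and Omicron alleles in another, whereas a mixture gives intermediate frequencies throughout. With at least 80% coverage, those should be distinguishable. Confusion among close sublineages is more likely, but disappears when you sum them.

Degraded or scarce RNA could make 3,000× depth represent rather few starting molecules, so the bootstraps may understate each sample's uncertainty. Still, storage at −80°C and the coverage filter limit that problem, and it should mainly add scatter. With about three composites a week, several samples should fall on the transition, and the logistic midpoint depends little on detecting the first traces of Omicron.

Different fecal shedding between variants would matter if you were dating half of infections. You're dating half of the wastewater signal, so shedding is part of the quantity you've chosen to measure.

I'm fairly confident this will locate the crossover at the weekly resolution you want. Run the abundance estimation as written.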